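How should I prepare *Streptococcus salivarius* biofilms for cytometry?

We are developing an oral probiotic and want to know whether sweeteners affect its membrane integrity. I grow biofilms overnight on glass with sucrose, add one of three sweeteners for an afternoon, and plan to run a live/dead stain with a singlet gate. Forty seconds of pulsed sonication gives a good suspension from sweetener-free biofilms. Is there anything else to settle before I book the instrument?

Find out whether forty seconds also works after each sweetener. In the related *S. mutans*, a few hours with xylitol can make an established biofilm withstand sonication that fully separates controls. The likely cause is a stress-induced surface protein that grips the glucan already present. That evidence comes from one strain background in vitro, so for your species it is only a possibility. If it happens, though, your singlet gate would remove more of the treated population, and the remainder might be unrepresentative.

Take extra biofilms from all four conditions through 40, 80, 120 and 160 seconds of total sonication, pulsed and ice-cold. Check at least three brightfield views of each, scoring the area in objects exceeding two cells as a proportion of all cell area. Thick lumps hold more cells than their outlines suggest.

Whichever condition comes apart last decides the time for everyone. Pick the shortest time at which its score is about as low as that of well-dispersed controls. Also stain controls at both the old and new times, since sonication can itself damage membranes.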